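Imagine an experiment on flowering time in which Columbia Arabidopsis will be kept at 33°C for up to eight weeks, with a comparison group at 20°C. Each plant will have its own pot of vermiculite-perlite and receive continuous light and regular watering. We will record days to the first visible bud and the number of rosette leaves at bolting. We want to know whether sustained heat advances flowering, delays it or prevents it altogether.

A flowering date is recorded only if a plant keeps developing long enough to form buds. Anything that stalls growth can therefore enter the data as late or absent flowering.

Now consider what heating does. The air's drying power, or vapor pressure deficit, is D = S × (1 − RH/100), where S is saturation vapor pressure and RH is percentage relative humidity. S is about 2.34 kPa at 20°C and 5.03 kPa at 33°C. With both chambers at 50%, D is about 1.2 and 2.5 kPa respectively. The obvious design thus changes temperature and doubles the drying power.

This matters because potted Columbia needs roughly 80% humidity or higher to grow for weeks above about 32°C, a finding that so far amounts to anecdote. Seedlings might lose water faster than their roots supply it, or the mix might merely dry out. Humid air slows both losses, which leads to this procedure.

1. Establish all seedlings for seven days at 17°C. This is one workable start and is not known to be the best.
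2. Move the heat group to 33°C and at least 80% humidity. At 80%, D = 5.03 × 0.20, or about 1.0 kPa.
3. Give the controls the same deficit: RH = 100 × (1 − 1.0/2.34), or about 57%.
4. Log both variables at plant height, because long-term culture seems to top out near 34°C even in humid air.
5. Count new leaves weekly as well as scoring buds, and list stalled or dead plants separately.

If step 2 is costly, first grow a few seedlings at 33°C for the full period in each of three conditions: ordinary air with normal watering, ordinary air with sub-irrigation, and humid air with normal watering. Compare leaf counts and check each group's temperature. Omit humidification if all grow equally, improve watering if sub-irrigation rescues growth, and reduce the temperature if none grows. If only the humid group grows, or if humidity is just a setting, score flowering at 80% or higher.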